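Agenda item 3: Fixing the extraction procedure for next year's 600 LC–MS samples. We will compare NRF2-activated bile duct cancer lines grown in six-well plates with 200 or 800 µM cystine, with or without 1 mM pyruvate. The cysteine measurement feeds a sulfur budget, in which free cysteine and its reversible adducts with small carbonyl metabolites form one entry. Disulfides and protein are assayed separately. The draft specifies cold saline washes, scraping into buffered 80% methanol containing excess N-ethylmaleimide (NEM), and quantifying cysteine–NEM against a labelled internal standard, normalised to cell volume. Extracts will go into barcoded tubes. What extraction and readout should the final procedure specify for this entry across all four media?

Start with what each ingredient does besides its intended job. Pyruvate is a fuel, but it is also a ketone, and it combines reversibly with cysteine to form a hemithioketal and a ring called a thiazolidine. NRF2-activated cells import cystine avidly, so the share of cysteine held in such adducts could differ considerably among the four media.

NEM is there to stop thiols oxidising, but by removing free cysteine it also pulls those equilibria apart. As an adduct releases cysteine, NEM captures it. This would inflate a measurement of free cysteine alone. Our entry, however, includes the reversible adducts, so the pull works in our favour. Measuring the adducts in a separate extract and adding them would count some sulfur twice. What matters is whether release finishes, because rings open more slowly than hemithioketals fall apart, especially in the cold. Incomplete release could make the pyruvate cultures read low, and a labelled cysteine–NEM standard would not reveal it.

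Could NEM draw in sulfur belonging elsewhere? It does not reduce disulfides, and blocking thiols limits their exchange with cystine. Methanol precipitates protein, while glutathione gives an NEM product of different mass. Glutathione does consume reagent, but we have an excess. The buffer affects reaction speed and, if alkaline, promotes hydrolysis of the product, so its usual near-neutral setting suits us.

The remaining steps carry little trouble. Quick, cold saline washes remove medium without supplying anything reactive, and the internal standard corrects for ion suppression by leftover salt. Normalising to cell volume allows for differences in growth and size, and barcodes never touch the extract.

Keep the drafted NEM extraction for all four media, and report cysteine–NEM, against the labelled standard and per cell volume, as free plus reversibly bound cysteine, with no separate adduct term. I am fairly confident in this. Slow release is the remaining risk, so before the series, fix one incubation time that gives full recovery of preformed cysteine–pyruvate adduct spiked into extract.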